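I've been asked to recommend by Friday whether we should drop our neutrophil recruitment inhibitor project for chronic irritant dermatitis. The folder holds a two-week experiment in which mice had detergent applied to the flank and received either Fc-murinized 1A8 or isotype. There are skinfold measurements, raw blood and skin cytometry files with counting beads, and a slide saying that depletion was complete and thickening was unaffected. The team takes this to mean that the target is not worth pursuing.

My recommendation depends on whether neutrophils were the only thing that changed. This antibody can push monocytes up in blood and inflamed skin. If those cells took over the inflammatory work, we could abandon a useful target.

First I'll confirm that the isotype matched the antibody and that the controls also got detergent. I need bleeds from baseline, 24 hours after each dose and immediately before redosing, along with endpoint skin. I'll flag any gaps.

Next I'll redo the gates, leaving out Ly6G because bound antibody hides it. Starting from live CD45+ CD11b+ events, I'll take Ly6C-intermediate, Siglec-F-negative cells as neutrophils, also requiring them to lack CD115 in blood. My monocytes will be the CD115-positive blood cells and Ly6C-high skin cells.

The beads give me numbers per microliter and per fixed skin area. Percentages would fool me: taking away a fraction f scales the other shares by 1/(1−f), so removing half doubles them. For each population I'll divide depleted by control counts and attach a confidence interval.

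If neutrophils stayed down and monocytes moved materially in neither direction at either site, judged against control scatter, I can accept the negative result. A broad interval means I don't know yet.

If monocytes went up, Friday's recommendation is to repeat before deciding. I'd request rat 1A8, its own inflamed isotype group and all the same counts. It can deplete badly in C57BL/6 mice or with extended dosing, and I can't assume it spares monocytes. Should it fail, I'd ask for genetically neutropenic mice, checked identically.

Unchanged thickening both times, with skin neutrophils substantially reduced, would favor stopping. Less thickening only with rat antibody would suggest compensation and keep the project alive. Had both regimens helped, that would have supported the target, while benefit from the murinized form alone would have remained ambiguous.

I should say that the evidence behind this worry is slim and compensation is unproven. Our own counts will decide whether we repeat.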